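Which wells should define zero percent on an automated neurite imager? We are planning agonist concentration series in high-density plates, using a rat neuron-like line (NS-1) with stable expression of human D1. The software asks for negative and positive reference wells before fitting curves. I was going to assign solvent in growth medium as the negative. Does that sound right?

The neurites your imager traces will have two stimuli behind them: your agonist and dopamine made by the cells, which activates their D1. Solvent wells in growth medium therefore grow neurites too, and calling them zero hides real receptor activity.

Deplete the dopamine with 10 µM reserpine in reference and test wells. Assign reserpine plus solvent as the negative, N. Assign reserpine plus 10 µM SKF81297, which restores outgrowth, as the positive, P. Image at 48 hours and express each reading X as 100 × (X − N)/(P − N). Keep untreated parental and untreated D1 wells to gauge the background and its reduction.

If your stocks are kept in 10 µM haloperidol, wash them well the day after plating. You still need reserpine afterwards.

Fitted potencies may or may not shift, so run the first series both with and without reserpine. If they agree, report that potency held in both media. If they differ, show both and take your main estimates from the reserpine curves.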